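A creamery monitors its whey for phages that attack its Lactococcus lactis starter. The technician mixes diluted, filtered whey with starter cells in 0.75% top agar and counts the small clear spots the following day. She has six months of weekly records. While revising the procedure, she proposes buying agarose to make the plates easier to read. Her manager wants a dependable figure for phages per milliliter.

**Question 1. Should she keep the present recipe or buy the agarose?**

She should first try ordinary agar at 0.3%, made with 3 g per liter of her usual broth and poured on a 1.5% base. Her current overlay may be hiding enough plaques to put the titer severalfold too low. Agarose sounds attractive because it is pure and sets firmly when dilute. Yet, matched against agar at a low percentage, it can yield fewer plaques that are only half as wide, or narrower still. Its stronger gel probably hinders phage movement, although that explanation is an inference.

**Question 2. How can she find the right overlay for her whey?**

She needs a direct check, since the supporting evidence is slim and dairy phages may behave differently. She divides one dilution series among 0.2%, 0.3% and 0.5% agar, using duplicate plates and three independent trials. Starter density, overlay volume and incubation must match throughout. The plates rest level at about 20 °C for 30 minutes, with extra time for 0.2%, and any that might slide are incubated lid-up.

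She photographs them beside a ruler, measures isolated plaques, and divides each count by the product of milliliters plated and dilution. Plotting log titer against concentration shows where softening ceases to help. On that plateau, she chooses the softest layer that sets dependably and keeps plaques apart. Usually 0.3% suits routine monitoring, while 0.2% with fewer plaques per plate is useful when size matters most.

**Question 3. If the new counts exceed the old records, has contamination worsened?**

The increase alone cannot show that, because the same whey can give different titers in different overlays. She should mark the date of the change, fix the recipe and build a new baseline. Even plateau counts represent only the best recovery under her conditions, and some infectious particles may remain undetected.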